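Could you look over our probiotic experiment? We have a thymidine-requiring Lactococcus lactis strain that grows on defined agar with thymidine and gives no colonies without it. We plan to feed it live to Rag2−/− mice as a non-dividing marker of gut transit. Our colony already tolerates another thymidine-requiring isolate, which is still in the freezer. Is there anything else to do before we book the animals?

Measure how little thymidine restores growth, testing both isolates side by side. Blank plates cannot exclude division on traces in the gut, which requires no reversion.

Wash the cells, inoculate defined medium containing zero thymidine or a twofold series, and compare viable counts in three independent runs. Record where each isolate first exceeds its zero control. If yours responds far below the tolerated isolate, assume it can multiply in mice and choose the stricter one.

No safe cutoff is established, so pilot your dose and replate recovered bacteria with and without thymidine.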